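A chemist removing a protecting group with hydrochloric acid naturally assumes that the rest of the molecule will survive. Yet a very electron-rich ring may lose its bromine or exchange it for chlorine, probably because acid reverses the bromination. The chlorinated product can escape notice by proton NMR.

A crystallographer makes a similar assumption when using a kinase to phosphorylate a peptide fused to its binding protein. The kinase probably modifies the connecting linker as well, and in a blurry map the bound linker can be mistaken for the intended peptide. In each case, conditions chosen for one task create a convincing impostor.

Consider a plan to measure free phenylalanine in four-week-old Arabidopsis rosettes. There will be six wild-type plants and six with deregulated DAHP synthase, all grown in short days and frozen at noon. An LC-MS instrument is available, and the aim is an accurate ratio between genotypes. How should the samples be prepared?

Preparation will expose an unusual stock of intermediates to new conditions, and any fragile one may react before it is counted. Here the vulnerable ring or linker corresponds to arogenate, which deregulation can raise a hundredfold. The mild acidity of an unbuffered extract corresponds to the reagent. It turns about half the arogenate into phenylalanine, raising the reading up to sixfold. Wild type has little to convert, so the ratio is exaggerated.

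Unlike the chemist's impurity, this product is the analyte itself, so its formation must be prevented. Extract 30–40 mg of powder on ice in 400 µL of 2:1 methanol:chloroform, and centrifuge. To 175 µL of supernatant add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase and resuspend it in 80% methanol with 1 mM NaOH. Surviving arogenate also produces phenylalanine ions in the spectrometer, so separate the compounds by zwitterionic HILIC and identify phenylalanine by its standard's retention time.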